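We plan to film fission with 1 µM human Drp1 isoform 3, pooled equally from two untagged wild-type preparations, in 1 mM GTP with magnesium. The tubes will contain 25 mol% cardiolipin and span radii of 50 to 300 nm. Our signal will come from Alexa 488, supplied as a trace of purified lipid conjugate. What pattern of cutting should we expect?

A dye and a protein mixture raise the question of whether the molecules seen are the ones working. Alexa 488 on Drp1's cysteines can destroy lipid-stimulated GTPase activity while unlabeled protein conceals the loss by doing the cutting. Labs get mixed results with Drp1 probes, so anyone using one should check its binding and stimulation alone.

That concealment requires some modified protein, however, and your dye is on the lipid. All your Drp1 is native, and a break shows up whichever molecules make it.

Go ahead as planned. Expect narrower tubes to be cut, with fission declining above a 200 nm radius and failing above 250 nm. Record each tube's radius before adding protein, then report the fraction cut in each size class.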